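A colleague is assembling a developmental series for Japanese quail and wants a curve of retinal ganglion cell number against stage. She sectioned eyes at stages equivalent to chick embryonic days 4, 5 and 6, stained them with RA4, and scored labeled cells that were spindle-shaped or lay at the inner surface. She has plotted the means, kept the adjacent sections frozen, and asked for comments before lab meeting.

Scoring RA4 with a shape criterion is the customary first choice, but it cannot support this axis label. In chick, RA4 and neurofilament-M transiently mark future amacrine, horizontal, bipolar and photoreceptor cells alongside ganglion cells. The first two also move inward, so neither a spindle outline nor an inner location establishes identity. By day 6, RA4 additionally misses most ganglion cell bodies. Her curve could therefore err in both directions.

I recommend restaining the adjacent sections for Islet1 and Prox1, sampling the same central position in each eye, and scoring Islet1-positive, Prox1-negative nuclei at every depth. For the oldest eyes, she should add choline acetyltransferase (ChAT) and discard positive cells, because early cholinergic amacrine cells share that nuclear profile. She should not extend this rule to later stages, when Islet1 spreads to more classes.

The support is largely qualitative colocalization in chick, so quail needs its own validation. At each stage she should check that scored cells lack AP2α, establish whether ChAT has appeared, and compare with Brn3a.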